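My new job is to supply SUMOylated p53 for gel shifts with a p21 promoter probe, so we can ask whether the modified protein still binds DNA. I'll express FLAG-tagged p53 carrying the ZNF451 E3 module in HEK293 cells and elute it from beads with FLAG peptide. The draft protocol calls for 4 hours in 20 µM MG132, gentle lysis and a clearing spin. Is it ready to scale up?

This fusion comes out of cleared HEK293 lysates with less SUMO2/3 signal after that MG132 treatment, while its total amount shows no significant change. I could get a normal protein yield and still have less of the form I want, all from a step intended to protect it.

Reports on proteasome inhibition conflict from lab to lab, so a small test comes before the big harvest. I'll set up four conditions, crossing MG132 or DMSO with gentle or hot SDS lysis. The hot lysis will reveal whether conjugates are ending up in the pellet. After diluting the SDS, I'll immunoprecipitate everything and calculate SUMO2/3 over FLAG.

A higher ratio with the drug would earn it a place. A drop seen only with gentle lysis would mean using hot SDS to measure modification, but my gel shifts need folded p53, so I'd make that batch gently from untreated cells. No change, or a drop in both buffers, also means no drug. I'll scale up without MG132 unless the ratio goes up.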